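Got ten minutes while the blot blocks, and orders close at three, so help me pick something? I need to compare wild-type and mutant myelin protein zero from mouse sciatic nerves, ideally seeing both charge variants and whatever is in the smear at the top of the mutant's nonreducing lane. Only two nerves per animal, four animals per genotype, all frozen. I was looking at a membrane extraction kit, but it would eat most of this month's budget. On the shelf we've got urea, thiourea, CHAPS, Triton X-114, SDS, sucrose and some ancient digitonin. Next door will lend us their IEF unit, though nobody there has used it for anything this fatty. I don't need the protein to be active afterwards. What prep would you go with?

Skip the kit. I'd make a crude membrane pellet and split it between IEF and SDS gels. P0 is so abundant that two nerves are plenty, and purifying myelin on sucrose could lose ER-retained mutant. Leave out the Triton X-114 too, since if the smear is disulfide-linked P0, non-ionic detergent might clump it further and make it harder to dissolve for IEF.

- Pulverise each animal's pair frozen and homogenise in 0.5 mL of cold 0.25 M sucrose, 10 mM Tris, pH 7.4, with protease inhibitors and 20 mM N-ethylmaleimide to prevent artificial disulfides. Save some homogenate, halve the rest and spin at 100,000 g for 45 minutes.
- For charge variants, delipidate one pellet with methanol/chloroform and dissolve it while damp in 7 M urea, 2 M thiourea, 4% CHAPS, 50 mM DTT and 0.5% ampholytes, without heating. P0 is basic, so cup-load about 10 to 20 µg at the anode of pH 3 to 10 strips.
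- For the smear, dissolve the other in 2% SDS at 37°C for 30 minutes and run it with and without DTT, blotting the stacking gel too. Collapse to monomer indicates disulfide-linked P0. Rerunning an excised lane after reduction can reveal partners.

Before three, order ASB-14, plus N-ethylmaleimide and strips if needed. Adding 1% ASB-14 usually improves membrane protein recovery over CHAPS alone.

Practise on a spare nerve first. If P0 stays insoluble, dissolve it in 1% SDS with DTT, then dilute tenfold into IEF buffer.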